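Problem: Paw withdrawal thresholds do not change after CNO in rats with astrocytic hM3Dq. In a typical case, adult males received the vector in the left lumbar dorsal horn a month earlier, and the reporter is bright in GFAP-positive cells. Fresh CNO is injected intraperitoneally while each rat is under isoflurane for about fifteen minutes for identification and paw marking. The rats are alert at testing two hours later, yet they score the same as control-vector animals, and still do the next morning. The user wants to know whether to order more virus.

Likely cause: The rats were anesthetized when activation began. Low-threshold Aβ input from touch and movement during those first minutes appears to set the direction of the response. With it, nociceptive synapses strengthen, and without it they weaken. Thresholds near baseline are thus expected, including on later days. Alertness at testing and equal anesthesia in controls do not rescue the effect.

Remedy: Correct the dosing before replacing the virus.

1. Move identification and marking to an earlier day, and habituate the rats to restraint and the test chambers.
2. Assign both DREADD and control-vector rats to awake or anesthetized dosing. Size the groups from pilot variability, and take baselines.
3. Give the awake groups 3 mg/kg CNO intraperitoneally and let them move freely at once. This is the essential change. Standardize handling and record activity for at least 15 minutes.
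4. Give the anesthetized groups the same dose, preferably through a preimplanted cannula, and leave them untouched under isoflurane for 10–15 minutes.
5. Measure mechanical thresholds at about 1.5, 4.5, 24 and 48 hours. Heat thresholds are a poor check because they may not change.
6. Calculate each rat's change from baseline. Subtract the control-vector mean from the DREADD mean, and compare that difference between conditions.
7. Confirm expression. For supporting evidence, collect cord from separate rats at 90 minutes and stain for c-Fos and Pax2. Anesthetized dosing should activate more Pax2-positive inhibitory neurons and fewer presumed excitatory neurons than awake dosing.

Interpretation: Hypersensitivity in the awake DREADD group alone, fading over about two days, identifies the dosing condition as the cause. If that group also stays flat, investigate the drug, expression and assay.

Cautions: Lighter or shorter anesthesia is untested. The sensory explanation rests mainly on recordings, and a direct anesthetic contribution remains possible. Pilot first in females or chronic pain models, where the pattern may differ.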